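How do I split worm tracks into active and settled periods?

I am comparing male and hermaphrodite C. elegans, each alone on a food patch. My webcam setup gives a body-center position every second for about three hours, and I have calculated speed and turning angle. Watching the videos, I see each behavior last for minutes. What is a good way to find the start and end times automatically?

**Best answer:** Frame-by-frame movement contains outliers, even after taking logs. In a Gaussian hidden Markov model, one such frame can outweigh its neighbors and invent a bout.

Use Student's t emissions with five degrees of freedom, which limit that evidence. Tie the covariance across states and lock the per-frame switch probability at 1/86,400 during fitting, then try other values, since durations depend on it.

Swap turning angle, mostly reversals and low-speed noise, for a flag marking v₁·v₂ < 0. Add acceleration (|v₂−v₁|/Δt, or |v₂+v₁|/Δt when flagged), whose correlation with speed identifies settled periods. Transform speed and acceleration with asinh(value/tracking noise).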